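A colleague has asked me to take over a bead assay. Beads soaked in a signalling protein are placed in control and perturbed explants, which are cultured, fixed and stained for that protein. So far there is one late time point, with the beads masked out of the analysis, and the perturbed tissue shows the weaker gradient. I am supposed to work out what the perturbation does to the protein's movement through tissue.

I want those masks off. Equal soaking only tells me how the beads started. Perturbed tissue might cost a bead something like half its signal in a few hours, turning an initially stronger gradient into a weaker one.

So I need earlier samples. I'll begin with one, two and four hours, handling the groups side by side. That window rests on narrow evidence, and some perturbations cause no detectable depletion, so I'll adjust it to what my beads show.

Each explant gets a source reading from a thin strip just within the bead's perimeter. Saturation would hide a decline, in which case I'll add one shorter exposure for all groups. Tissue gets its own readings, in 10 µm rings to roughly 200 µm. I'll subtract the appropriate blank-bead background from both and express them relative to the earliest controls' mean first ring.

Next I'll integrate each profile and let residuals decide between an exponential, straight on semilog axes, and a power law, log I = a + b log d. With d in micrometres from the edge, b gives the decay and a the log intensity at 1 µm.

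The deciding comparison is bead signal, tested by treatment and time in a two-way ANOVA with confidence intervals. The intercepts should tell the same story, but being tissue-derived they are only a cross-check.

Matching beads let me assign area and slope differences to tissue. If they diverge, I'll report it and rely on the earlier times when they matched. I won't divide by final bead brightness, which ignores past output. If a depleted endpoint is all I can get, I'll say the two effects are inseparable.

Depletion itself won't distinguish faster release from poorer stability, or necessarily explain the whole loss. And I'll write "steady state" only for a group whose consecutive profiles agree.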